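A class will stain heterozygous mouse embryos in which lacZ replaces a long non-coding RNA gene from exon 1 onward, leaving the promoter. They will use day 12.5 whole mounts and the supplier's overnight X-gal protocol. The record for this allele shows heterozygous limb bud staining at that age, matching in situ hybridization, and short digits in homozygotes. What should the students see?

Whenever a reporter displaces most of a gene, one should ask whether sequences needed for expression have gone too. Such a loss may explain, though nobody has shown it, why a near-complete Hotair replacement from exon 1 alters the skeleton without reporting expression, while an exon 2 replacement reports accurately. Neither the retained promoter nor the short digits would therefore justify a prediction.

For that trouble to arise, though, the deletion must remove something the reporter cannot do without. The record shows that this one does not: the very same allele reproduces the RNA pattern, at the same age and in the same genotype. Exon 1 replacements generally do stain, and a validated one needs no redesign.

The students should see blue limb buds. Follow the supplier's protocol, and prepare the scoring sheets around that pattern.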